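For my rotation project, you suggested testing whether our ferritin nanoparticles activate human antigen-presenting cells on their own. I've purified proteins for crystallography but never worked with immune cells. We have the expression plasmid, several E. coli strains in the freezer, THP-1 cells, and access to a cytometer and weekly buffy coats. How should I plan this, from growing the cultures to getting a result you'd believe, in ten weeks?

I'd build the project around showing that any activation comes from ferritin itself, because E. coli LPS, lipoproteins and RNA all activate these cells. Use monocyte-derived dendritic cells, keeping THP-1 for practice. In week one, arrange blood-handling training and request the same particle from mammalian cells as an independent comparison.

In weeks one to three, make two independent batches. Use ClearColi if available, otherwise BL21(DE3), inducing at OD600 0.6 with 0.3 mM IPTG overnight at 18°C. Lyse with Benzonase and purify as usual, including a high-salt wash. Do three rounds of 1% Triton X-114 phase separation to remove LPS and lipoproteins, then Bio-Beads and SEC on an NaOH-cleaned column. Process an empty-vector culture identically. Confirm assembly by DLS or negative-stain EM, and aim for under 1 EU/mg endotoxin, checking spike recovery.

Keep the cleanup even with ClearColi, which still makes lipoproteins. To check it, try to borrow THP-1 reporters with added TLR4, MD2 and CD14, since ordinary THP-1 cells may barely register the contaminants. If activity remains, polymyxin B resin may reduce it even in ClearColi preps. Pilot 200 µl of washed resin per mg, mixing for eight hours at room temperature, and retest at matched protein concentrations.

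Meanwhile, have an immunologist take you through a buffy coat, ready for a pilot in weeks four and five. Isolate PBMCs on Ficoll, select CD14 cells, and culture for six days in RPMI with 10% low-endotoxin FBS and 50 ng/ml each of GM-CSF and IL-4, feeding on day three. Freeze spare monocytes for repeats.

In weeks six to eight, test four to six donors. Treat 100,000 cells per well with 1, 10 and 50 µg/ml particles for 24 hours. Include buffer, the mock prep, 100 ng/ml LPS, and 0.1 ng/ml LPS with and without particles to reveal suppression. Freeze supernatants for IL-6 and TNF ELISAs, then Fc-block and stain for viability, CD83, CD86 and HLA-DR. Count each donor as one replicate.

Keep the last fortnight for repeats and testing any response with TAK-242, anti-TLR2 and the TLR8 inhibitor CU-CPT9a. I'd believe dose-dependent activation that holds across donors and batches, survives further cleanup and appears with mammalian material. Silence in healthy cells that respond to the LPS spike is an equally good result.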